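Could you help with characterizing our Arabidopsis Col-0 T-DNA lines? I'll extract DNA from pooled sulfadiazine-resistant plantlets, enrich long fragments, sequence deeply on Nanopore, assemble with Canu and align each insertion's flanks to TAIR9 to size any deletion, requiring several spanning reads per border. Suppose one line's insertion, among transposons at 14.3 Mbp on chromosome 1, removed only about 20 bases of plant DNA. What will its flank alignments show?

Let's follow one DNA molecule from this locus. In the plantlet it carries the T-DNA between two flanks that were originally about 20 bases apart. During extraction and transfers it may shear, and during waits it may be nicked, but that only shortens its read. It could be ligated to an unrelated fragment, but several independent spanning reads would not share that accident. So it reaches the pore with its junctions intact, and long reads should usually carry us through individual transposons.

Then we ask that molecule to find its place in TAIR9. At 14.3 Mbp on chromosome 1, we are at the edge of the centromere, among nested transposons and repeats. This is where that clone-based reference is least reliable, with gaps, collapsed repeats and wrongly ordered or oriented segments. The distance we measure between flanks is the real deletion plus any reference error, and a flank whose true sequence is missing will settle on a related copy elsewhere.

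How large must that effect be? We are sizing 20 bases, whereas these errors typically involve kilobases or more. The site could lie in a correctly assembled stretch, but long flanks here have a substantial chance of meeting trouble. More spanning reads cannot help, because they validate our contig and say nothing about TAIR9.

So we should not count on two tidy alignments 20 bases apart. I would expect split or ambiguous flank alignments, possibly far apart or inverted, mimicking a large deletion or rearrangement, although the exact pattern needs the actual comparison. We should align the flanks to a long-read Col-0 assembly such as Col-CEN, and to the same locus from your parental line or another line without this insertion. If insertion-free DNA shows the same disagreement with TAIR9, the reference is responsible. Against the correct sequence, polished flanks should be collinear and about 20 bases apart.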